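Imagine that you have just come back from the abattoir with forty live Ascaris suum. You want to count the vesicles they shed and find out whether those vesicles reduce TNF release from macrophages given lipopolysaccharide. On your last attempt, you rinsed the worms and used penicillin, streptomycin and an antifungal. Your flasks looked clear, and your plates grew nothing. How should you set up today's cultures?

Make two changes: use ciprofloxacin from the first wash onward, and test every harvest for mycoplasma.

Why? Mycoplasma can ride in with the worms. It has no wall, so penicillin is useless, and it often survives streptomycin. Your flasks and plates will usually look fine, and an endotoxin test cannot see it. It can then slip through a 0.22 µm filter, join your vesicles, raise your counts and trigger TLR2. We don't know how big that error is, so we prevent it.

First, wash the worms at 37 °C in 0.9% saline with 10 µg/mL ciprofloxacin, 200 U/mL penicillin, 200 µg/mL streptomycin and 1.25 µg/mL amphotericin B. Do four washes of 15 minutes, then three of an hour, each in fresh solution.

Second, move them into serum-free RPMI with all four drugs at half strength, renewed daily. Don't assume gentamicin will do instead of ciprofloxacin.

Third, check each day's medium by mycoplasma PCR or a luminescence kit, and plate it too. Pool only what passes both. Your previous batch has unknown status until you run PCR on saved medium.

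Fourth, stop at about three days, before the worms decline. Confirm that different days give similar vesicle activity before you pool routinely.

Fifth, measure endotoxin in the finished vesicles, because some will remain. Multiply the stock concentration by the fraction of well volume added: 8 EU/mL at one twentieth gives 0.4 EU/mL. Include vesicle-only wells, vesicle-depleted fractions and processed worm-free medium.

Size exclusion, ultracentrifugation or both will serve, but none reliably removes mycoplasma. Up to about half the objects may not be vesicles, so call them particles.

This recipe rests on limited experience in one species, and its effects on vesicles are unknown. With another species or source, compare mycoplasma, motility and vesicle activity with and without ciprofloxacin.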